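A microbiologist whose bacteria recover from the oxidant diamide in broth would reasonably assume that they can grow on plates at that dose. But the plates stay empty. A crowd in liquid probably uses the chemical up, while isolated cells keep receiving more.

Immunologists can be too gloomy instead. Macaques often reject HIV antibodies supplied by gene therapy, yet a partly mouse antibody can last months, possibly because it is less heavily mutated. Either way, the forecast leans toward the cases that taught it.

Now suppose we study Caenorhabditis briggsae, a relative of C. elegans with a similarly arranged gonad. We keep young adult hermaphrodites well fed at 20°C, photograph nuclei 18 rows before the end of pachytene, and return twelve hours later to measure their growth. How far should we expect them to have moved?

We need a speed, and whichever we borrow will describe its source better than our nuclei. Our broth, or our HIV antibody, is the C. elegans average from meiotic entry onward: one row per hour. That predicts twelve rows, and I suspect we would look too far along and measure the wrong nuclei.

You see, C. elegans nuclei decelerate, from 1.2 rows per hour early on to 0.8 in mid-pachytene and 0.57 in late pachytene. That suggests eight or nine rows, although for briggsae it is only a guess. To settle it, express a Dendra2-tagged histone, photoconvert three rows at our starting position in five or more gonads, and divide their displacement by the ten or so hours you wait.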